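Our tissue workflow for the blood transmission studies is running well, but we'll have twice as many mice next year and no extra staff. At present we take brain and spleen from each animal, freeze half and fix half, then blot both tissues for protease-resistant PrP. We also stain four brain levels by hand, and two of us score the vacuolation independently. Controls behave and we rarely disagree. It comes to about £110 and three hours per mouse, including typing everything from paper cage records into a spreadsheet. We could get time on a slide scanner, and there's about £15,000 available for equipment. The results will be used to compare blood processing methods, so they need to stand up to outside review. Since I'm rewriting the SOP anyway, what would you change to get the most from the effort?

I'd cut the handling and, if you give vCJD or BSE blood intravenously, add spinal cord. Infected mice, even healthy-looking aged survivors, can have abnormal PrP detectable only by cord immunohistochemistry, and sick ones may have none detectable. These forms seem relatively commoner after plasma, so brain and spleen blots could flatter a processing method. Their frequency in your model is uncertain, so include age-matched controls given uninfected blood.

1. Fix cervical, thoracic and lumbar cord from every mouse, freezing short pieces between. Run PrP immunohistochemistry alongside brain and spleen, and score cord vacuolation.
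2. Enter data once, including limb and tail weakness, at the cage or bench, using barcodes and a database with an audit trail, such as REDCap. Allow roughly £3,000 for tablets, readers and a printer, and test labels against your freezing and formic acid steps.
3. Put all four brain levels in one cassette, cord in another, and stain in batches, with a control slide in each run. A refurbished autostainer could fit within about £10,000, but get quotes including servicing and immunostaining capability. If a histology core accepts prion tissue, paying per slide may be better.
4. Take the scanner time. Coded images make blind scoring easier and give reviewers a permanent record. Confirm first that the facility accepts your slides.
5. Have one person score everything, with the second reading a random 20% plus all equivocal cases. Report weighted kappa, using your existing double scores to justify the change, and return to double reading if agreement slips.
6. Keep blotting every brain. Collect every spleen, but blot it only when the brain is negative or equivocal, unless spleen positivity is itself an endpoint. This saves little if most mice are negative, in which case higher capacity gels will help more.
7. Among blot positives, reserve full lesion profiles for a predefined subset per group, plus discordant animals, and keep blocks from the others. Score every blot-negative mouse, since lesions may be the only evidence of transmission.

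For outside review, specify in advance what counts as positive, how intercurrent deaths are handled, and how allocation and blinding work. Compare methods using blot positives, then adding mice with specific deposits, then suspected cases (unexplained neurological signs or lesions alone). Shrinking protection suggests atypical disease is getting through. Keep freezing and fixing halves so that any result can be revisited.

Before buying, time each step for ten mice, including cord, aiming for 90 minutes each to hold the workload steady. Then compare old and new procedures on about 30 archived cases, including weak positives, and attach that comparison to the SOP. Validate immunostaining on positive and aged negative cord.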